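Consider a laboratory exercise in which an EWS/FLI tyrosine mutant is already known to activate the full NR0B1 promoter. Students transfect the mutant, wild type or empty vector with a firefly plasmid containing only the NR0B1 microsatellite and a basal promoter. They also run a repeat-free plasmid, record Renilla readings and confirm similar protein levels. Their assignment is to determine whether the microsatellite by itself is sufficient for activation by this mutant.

Light above baseline in this assay arises when the protein activates transcription without help from native flanking DNA. A dark well misleads if it is taken to mean that a mutant is inactive everywhere, a claim that calls for native-promoter and endogenous tests. This assignment concerns sufficiency alone, so the isolated reporter is appropriate. Divide firefly/Renilla by the empty-vector ratio, and compare the mutant with wild type. Reproducible induction that falls when the repeat is removed shows sufficiency. If only wild type induces, the repeat is insufficient for the mutant under these conditions.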